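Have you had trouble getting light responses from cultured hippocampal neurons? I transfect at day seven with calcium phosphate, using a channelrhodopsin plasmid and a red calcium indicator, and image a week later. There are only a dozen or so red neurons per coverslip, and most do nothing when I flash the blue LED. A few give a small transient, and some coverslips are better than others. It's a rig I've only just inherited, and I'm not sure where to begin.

I'd begin with the rig, because too little blue light at the sample is the likeliest problem and the quickest to check. Measure power at the objective and divide by the illuminated area. You want roughly 1 to 10 mW/mm² at 470 nm. Check that the LED actually fires on its trigger, and that the dichroic sends blue to the sample while you image red, since a standard red cube will block it. Then try 10 to 20 pulses of 5 to 10 ms at 20 Hz, as a single spike can be hard to see.

Next, check that the neurons and indicator can respond. At the end of a run, apply field stimulation or 50 mM KCl. A big transient puts the fault with the light or opsin. No response suggests unhealthy cells or a poor indicator signal, which would fit the variation between coverslips. A dozen neurons is low but not unusual for calcium phosphate. Keep the precipitate fine, limit exposure to about 30 to 60 minutes, and wash it off thoroughly. Image in about 2 mM calcium, and skip cells with bright, filled nuclei or beaded dendrites.

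If KCl works and the light is adequate, look for the opsin's tag in the red cells, staining for it if necessary. Cotransfection is usually high in neurons, but expression may be weak. Premix the plasmids at about 2:1 opsin to indicator, or use a single construct carrying both, with a synapsin or CAG promoter. Keep the imaging light dim and near 560 to 580 nm to avoid desensitizing the opsin.

Don't trust those small transients yet. Indicators such as jRGECO1a and R-GECO brighten under blue light without any calcium change, so include an indicator-only coverslip. Spike-driven responses should also shrink or vanish in 1 µM TTX.

If it remains patchy, patch a cell to measure photocurrent directly, or move to AAV for more even expression.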